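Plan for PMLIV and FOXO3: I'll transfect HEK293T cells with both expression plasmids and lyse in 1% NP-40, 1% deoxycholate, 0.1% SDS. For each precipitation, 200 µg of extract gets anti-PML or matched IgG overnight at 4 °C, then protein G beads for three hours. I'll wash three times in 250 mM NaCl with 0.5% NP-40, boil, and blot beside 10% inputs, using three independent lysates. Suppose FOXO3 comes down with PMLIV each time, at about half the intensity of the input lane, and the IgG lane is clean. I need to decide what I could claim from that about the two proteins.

Co-immunoprecipitation recovers proteins that stay attached to the bait, directly or through partners. Surviving this detergent mix and 250 mM salt, with clean IgG lanes in three lysates, indicates a reasonably stable, specific association. Half of a 10% input means roughly 5% of the FOXO3 was recovered, assuming linear signals and that I load the whole eluate. Could overexpression be driving it? High concentrations favour binding, which would matter for a claim about endogenous levels, but this experiment asks whether the proteins can associate. I can claim that FOXO3 reproducibly associates with PMLIV when both are expressed in HEK293T cells, without specifying direct contact.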